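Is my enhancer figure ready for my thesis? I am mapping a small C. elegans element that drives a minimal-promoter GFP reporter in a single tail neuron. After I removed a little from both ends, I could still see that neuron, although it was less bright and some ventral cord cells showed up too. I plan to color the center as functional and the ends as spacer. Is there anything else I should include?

Labeling the ends as spacer could misidentify sequence that the intact enhancer cannot work without. A center that functions alone can fall silent when its flanks are replaced, because replacement and removal give different spacing and junctions. Your ventral cord signal already suggests that trimming changed the regulation. I would worry less if brightness and specificity had both survived.

Start from your shortest specific fragment, extending past the conserved region. Make left, right and double substitutions of unchanged length, plus the matching deletions. Count tail neuron and other expression separately. Also reverse the center, split it and mutate it in blocks to look for activating and repressing parts, then retest useful mutations in the specific fragment.

If only the substitutions go dark, verify that in several independent, marker-positive lines beside the intact control. Add another filler sequence and intermediate native truncations before blaming a new repressor site, which is less likely if each end silences separately.

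Nobody can give you good odds, as the evidence is sparse. For now, label the center "sufficient in isolation for weaker, broader expression."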